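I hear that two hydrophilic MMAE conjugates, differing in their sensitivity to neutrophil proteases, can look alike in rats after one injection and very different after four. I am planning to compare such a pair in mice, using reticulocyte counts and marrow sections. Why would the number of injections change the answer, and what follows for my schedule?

A reticulocyte count reflects recent red cell production, so it describes the marrow over a short window.

Suppose each dose leaves a fraction f of marrow capacity lost a week later. Assume that these losses compound, and that cleavage by neutrophil proteases increases f. After n doses, the remaining capacity is (1 − f)ⁿ. For small losses, the gap between linkers is roughly n times their difference in f. A gap hidden by animal variation after one dose can thus become visible after four.

Those assumptions express the likely explanation, but they are unproven. Other proteases could do the cleaving, and a count at one week could miss an earlier fall and recovery. Repeated dosing separates the linkers in rats regardless.

That separation is established for one stereoisomer pair on a nontargeting antibody in female Sprague-Dawley rats, so check it in mice. Match loading, hydrophobicity, plasma binding and antibody exposure, and include vehicle. Start from the rat schedule of 10 mg/kg intravenously on days 1, 8, 15 and 22, and base your comparison on blood counts on days 23 and 29 and marrow histology on day 29.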